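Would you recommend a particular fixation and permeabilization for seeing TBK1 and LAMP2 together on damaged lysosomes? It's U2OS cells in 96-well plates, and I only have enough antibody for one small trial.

I would fix in 4% PFA in PBS for 15 minutes at room temperature, then permeabilize and block for 30 minutes in 0.1% saponin with 3% BSA. Saponin preserves LAMP2 staining better than Triton, but its effect is reversible, so keep it in the antibody solutions and washes.

For one small trial, I would use four wells:

- Give two wells, one untreated and one treated with 1 mM LLOMe for 30 to 60 minutes, the saponin protocol.
- Give a matching pair PFA followed by five minutes in methanol at -20°C, then block in BSA. This is the best alternative if saponin gives weak TBK1 staining, and LAMP2 usually tolerates it well.

Incubate both primaries together overnight at 4°C, at the datasheet dilutions or about 1:100 for TBK1 and 1:200 for LAMP2. In a sealed plate, 35 to 40 µL per well is enough. Use different host species, and add a secondary-only well, which costs no primary.

If you have the choice, phospho-TBK1 (Ser172) usually gives clearer puncta than total TBK1, whose cytosolic pool can mask recruitment. For that antibody, use TBS and avoid milk.

Image by confocal at 40x or higher, and choose the condition with the clearest LLOMe-dependent TBK1 signal on LAMP2 structures, expecting only a subset to be positive.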